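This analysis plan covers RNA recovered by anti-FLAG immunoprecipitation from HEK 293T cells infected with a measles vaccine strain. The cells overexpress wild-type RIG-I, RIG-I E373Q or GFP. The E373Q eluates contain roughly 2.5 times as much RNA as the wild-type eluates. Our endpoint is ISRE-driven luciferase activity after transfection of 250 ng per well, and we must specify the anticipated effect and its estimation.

We anticipate mutant activity near the GFP background, far below the 40% implied by dilution. Unable to release abundant host RNA, E373Q probably carries it in place of viral ligands.

Background-subtracted signals will be converted to relative activity per mass, A, using a wild-type dilution curve. We will multiply A by Y, the mutant-to-wild-type RNA yield per recovered protein. Products well below one will indicate lost stimulatory RNA, and undetectable responses will be reported as upper bounds. Since displacement remains an inference, we will also quantify viral RNA in inputs and pulldowns.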